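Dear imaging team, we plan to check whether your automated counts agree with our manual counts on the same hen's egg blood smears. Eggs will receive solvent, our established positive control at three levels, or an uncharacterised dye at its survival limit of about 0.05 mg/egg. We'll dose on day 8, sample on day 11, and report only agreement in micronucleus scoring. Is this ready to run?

One of your groups has its dose held very low by lethality, which can leave an active compound looking inactive. That could well happen to the dye. If you were classifying it, a day-8 negative with strong toxicity under 1 mg/egg would need following up with a single day-9 dose.

You are comparing two readings of one smear, though. Whatever the dye does or fails to do, both methods face the same cells, and your positive controls supply the higher counts needed to cover the range. Go ahead on day 8. Please code the slides and mark the areas you score, so that we can image those same fields.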